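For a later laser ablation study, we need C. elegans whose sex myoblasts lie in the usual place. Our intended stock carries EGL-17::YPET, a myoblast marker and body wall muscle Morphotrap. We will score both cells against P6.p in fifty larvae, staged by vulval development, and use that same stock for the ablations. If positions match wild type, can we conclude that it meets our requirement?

Scoring before migration ends would be the obvious risk, and your anatomical staging lets you avoid it.

This resembles a risky design, in which a normal phenotype is read from a trap that nobody has watched working. That misleads when the conclusion depends on the ligand having been removed. Muscle Morphotrap, though effective for Wnt, captures no visible EGL-17::YPET, for unknown reasons. Anyone testing the need for dispersal should instead use muscle EGL-15(5A), which displaces about half the cells, and verify capture and depletion.

You, however, claim only that the cells are in place in the stock you will use. The trap may well be empty, but their position is observed directly and holds either way. Score them as proposed and, if they match, go ahead with the ablations.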